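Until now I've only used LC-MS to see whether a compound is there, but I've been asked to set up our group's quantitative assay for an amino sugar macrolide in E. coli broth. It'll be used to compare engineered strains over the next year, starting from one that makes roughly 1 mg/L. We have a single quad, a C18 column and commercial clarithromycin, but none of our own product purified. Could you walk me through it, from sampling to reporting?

I'd use selected ion monitoring with clarithromycin as the internal standard, and report clarithromycin equivalents. That compares strains well, although absolute titres must wait for purified product because the two compounds ionise differently.

1. Grow three independent cultures per strain, including your reference strain every time. Sample at a fixed time, record OD and freeze aliquots.

2. Mix 100 µL whole broth with 300 µL acetonitrile containing clarithromycin equivalent to 1 mg/L in broth. Vortex, centrifuge and dilute the supernatant fivefold with water. Keep extracts cool and neutral, since some macrolides degrade in acid.

3. Inject 5 µL and try 10 to 95% acetonitrile over ten minutes, with 0.1% formic acid in both solvents, at 0.3 mL/min for a 2.1 mm column. Divert the early salts to waste and allow time to re-equilibrate.

4. Find your product by positive electrospray full scan, confirming its absence in a nonproducer. Then monitor its protonated ion, the aglycone and clarithromycin (m/z 748.5), aiming for at least twelve points across each peak.

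5. Prepare clarithromycin standards from 0.03 to 10 mg/L in nonproducer broth, extracting without additional internal standard, to establish the linear range. Dilute your best sample with blank broth to check that your product also responds proportionally. Improved strains may exceed this range, so also run them diluted tenfold and a hundredfold before spiking.

6. Compare clarithromycin spiked before extraction, after extraction and into solvent, which separates recovery from ion suppression. Aim for replicate variation below 15% across three days. If suppression is severe, dilute further or extract into ethyl acetate at pH 9.

7. Randomise injections, with blanks after high samples and a pooled producer control every ten. Freeze a year's supply of single-use control aliquots at minus 80 now, so you can spot drift.

8. Multiply the product to clarithromycin area ratio by 1 mg/L and any dilution made before spiking. Report the mean, standard deviation, titre per OD, fold change against the reference and quantification limit.

Once you have purified product, measure its relative response under the same conditions to convert your earlier results. Calibrate the aglycone separately too, and compare molar product plus aglycone with a matched strain lacking the sugar genes. A large shortfall suggests that better sugar supply may raise titre, even when no aglycone is left over.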